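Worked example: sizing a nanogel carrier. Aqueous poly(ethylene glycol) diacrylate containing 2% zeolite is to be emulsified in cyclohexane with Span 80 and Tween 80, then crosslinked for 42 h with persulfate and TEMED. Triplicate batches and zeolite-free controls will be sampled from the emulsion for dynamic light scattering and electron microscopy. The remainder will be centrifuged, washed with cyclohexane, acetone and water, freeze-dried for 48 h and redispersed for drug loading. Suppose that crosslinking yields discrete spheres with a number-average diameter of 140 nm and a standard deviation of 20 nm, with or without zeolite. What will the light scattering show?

Light scattering weights particles by scattered intensity, so it will not return the number average exactly. For small spheres, intensity rises with the sixth power of diameter. Here the coefficient of variation is 20/140, or 0.14, and its square is about 0.02. The Z-average is then approximately 140 × (1 + 5 × 0.02), or 154 nm. At this size the angular dependence of scattering reduces that weighting somewhat, while the surfactant coat adds a few nanometres.

Acetone washing, surfactant removal and freeze-drying could shrink or fuse the gels. However, the samples are taken from the emulsion before any of those steps, so they cannot affect this measurement. They matter only if the result is later quoted as the size of the redispersed carrier, which would need its own measurement in water.

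Other scatterers could also contribute, particularly surfactant reverse micelles or stray zeolite. A 10 nm micelle scatters roughly ten million times less than a 140 nm sphere of similar contrast, so even abundant micelles should contribute little. Coarse free zeolite could add a tail, but hydrophilic zeolite should favour the aqueous phase, and the zeolite-free batches would expose such a contribution.

Finally, concentrated emulsion can cause multiple scattering and hindered diffusion. Dilution in cyclohexane containing a little surfactant, until the apparent size stops changing, deals with both. The analysis should use cyclohexane's viscosity and refractive index.

The expected result is a single narrow peak with a Z-average of roughly 150–160 nm, essentially the same with and without zeolite. The ideal polydispersity index is about 0.02, although measured values will probably be somewhat higher, typically below 0.1. Conversion to a number distribution should give approximately 140 nm, so the modestly larger Z-average is consistent with the stated spheres and does not indicate aggregation.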